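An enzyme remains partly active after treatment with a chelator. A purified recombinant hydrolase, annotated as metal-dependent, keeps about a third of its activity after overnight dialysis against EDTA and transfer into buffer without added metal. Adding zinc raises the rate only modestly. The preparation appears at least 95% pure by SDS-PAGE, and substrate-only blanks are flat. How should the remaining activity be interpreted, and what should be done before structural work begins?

The remaining activity most likely comes from enzyme that still contains metal, either because EDTA removed it too slowly or because the enzyme scavenged traces from the assay buffer. It does not establish metal-independent catalysis. The weak zinc response could mean that another metal is preferred, that excess zinc inhibits, or that the stripped fraction has unfolded.

The quickest test is to assay with and without 1 mM 1,10-phenanthroline in Chelex-treated buffer, and measure metals by ICP-MS in untreated protein, treated protein and final dialysate. About a third of the original metal would fit incomplete stripping. In that case, dialyze against 1 to 2 mM phenanthroline or dipicolinate, then remove the chelator thoroughly in metal-free plasticware. Titrate zinc, manganese, cobalt and nickel separately from about 1 µM to 1 mM, and try iron(II) anaerobically.

If activity survives without metal, suspect a host hydrolase, which neither 95% purity nor substrate blanks exclude. Purify an active-site mutant identically. Activity in that preparation points to contamination and calls for another chromatography step, whereas an inactive mutant alongside active, metal-free wild type would challenge the annotation.

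Before crystallization, aim for a single gel-filtration peak with known metal content and reproducible specific activity. If stripping damages the protein, supply the preferred metal during expression instead. Either way, confirm its identity in the crystal by X-ray fluorescence and anomalous data on both sides of its absorption edge, since a host metal such as manganese may stay bound and pass for added zinc in refinement.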